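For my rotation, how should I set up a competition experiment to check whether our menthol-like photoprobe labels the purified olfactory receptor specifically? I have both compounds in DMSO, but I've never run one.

Preincubate the receptor with excess unlabeled parent compound, add the probe, irradiate, and compare labeling with a matched sample that received only DMSO. Specific labeling usually falls as the competitor rises.

I'd start with 25 to 50 µL samples containing 0.5 to 1 µM receptor in its usual buffer, without DTT if the probe is an aryl azide. Use probe near its Kd, or 5 µM if that is unknown. Set up probe alone, probe with 10-, 30- and 100-fold competitor, a no-UV control and a no-probe control. Keep DMSO identical throughout, ideally at 2% or less. Menthol-like compounds are volatile and poorly soluble, so dilute them fresh, cap the tubes during incubations and check for cloudiness.

Incubate with competitor for 20 to 30 minutes on ice, then add probe for another 20 minutes in dim light. Irradiate everything together on ice, uncapped and equally far from the lamp. For a diazirine, 5 to 10 minutes at 365 nm is a reasonable start. Benzophenones often need longer, and simple aryl azides need shorter wavelengths.

If the probe has an alkyne, click on a fluorescent azide, run SDS-PAGE, scan the fluorescence and normalize to Coomassie staining. Don't boil the samples, because these receptors aggregate. Use a streptavidin blot for a biotin tag, or LC-MS if there is no handle. After one pilot, do three independent repeats.

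A dose-dependent drop of half or more, with little signal without UV, is good evidence of specificity. It's more convincing if a similarly greasy compound that doesn't activate or bind the receptor fails to compete, since hydrophobic competitors can also change how the probe partitions into micelles.

If nothing competes, lower the probe concentration and use the least detergent that keeps the receptor stable. Odorants often bind weakly, so you may also need competitor approaching 1 mM. If labeling still won't budge, check that the purified receptor binds ligand, or try nanodiscs or membranes.

Even then, a lack of competition leaves specificity unresolved. With small, greasy ligands, a real site may resist a 100-fold excess if the probe binds more tightly than the parent or both fit in the pocket, though how often is unknown. Titrate the probe, for example at 3, 10, 30 and 100 µM. Labeling that appears early and plateaus is worth following up with pocket mutations, while linear growth suggests weak or nonspecific binding.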